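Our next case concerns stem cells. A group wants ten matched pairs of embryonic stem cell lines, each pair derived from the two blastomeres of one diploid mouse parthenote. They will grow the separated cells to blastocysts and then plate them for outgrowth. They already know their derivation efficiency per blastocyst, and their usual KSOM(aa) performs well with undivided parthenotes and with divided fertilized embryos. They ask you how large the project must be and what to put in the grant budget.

Compare media on divided parthenotes themselves before you cost anything. Begin with SAGE 1-Step and another commercial single-step human IVF medium, giving each about 25 pairs from the same activations. Why? Because KSOM(aa) can support undivided parthenotes and divided fertilized embryos yet lose most divided parthenotes, leaving little to plate. That evidence is from just one laboratory, so measure locally. Count the pairs that give two blastocysts, take the lower confidence bound on that fraction, and only then apply your activation, splitting and derivation losses to work back from ten pairs of lines.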